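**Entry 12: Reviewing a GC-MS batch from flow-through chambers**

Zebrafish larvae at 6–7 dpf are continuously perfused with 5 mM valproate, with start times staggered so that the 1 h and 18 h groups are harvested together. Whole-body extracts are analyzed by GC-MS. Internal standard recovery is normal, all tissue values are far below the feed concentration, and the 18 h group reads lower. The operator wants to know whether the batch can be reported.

**Explanation:** Internal drug levels in living larvae can fall even while the outside concentration is constant. Perfusion steadies the supply, but it does not fix the rates of uptake or of liver and kidney clearance. Valproate at 1–3% of the feed, with about two thirds lost overnight, is plausible. Rejecting low values or forcing a plateau could erase a real decline.

**Action:**

1. Confirm that larval-matrix standards cover 5–500 µM in tissue after allowing for extraction dilution.
2. Assay the final chamber outflow and measure its pH.
3. Verify equal, brief washes, and run a dip-and-wash control.
4. Score larval health and look for metabolites before naming a cause, since toxicity may contribute.
5. If the analytical checks pass, report each value with its exposure time and any health findings. Do not label the overnight value as maximum exposure or steady state.

**Confirmation:** Experience differs among laboratories, so test the pattern in your chambers. Collect at least six larvae per pool at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h on three days.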